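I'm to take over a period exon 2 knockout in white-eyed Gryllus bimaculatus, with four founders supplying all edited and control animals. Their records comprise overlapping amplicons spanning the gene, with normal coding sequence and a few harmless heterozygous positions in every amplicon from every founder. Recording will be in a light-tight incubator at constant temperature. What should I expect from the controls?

The obvious worry is that daily room cues could impose a rhythm, but the incubator excludes light and temperature cycles.

I am also relying on one established stock for my definition of normal, and any defect it carries would be folded into my result. These crickets can have a large period deletion that removes exon 2 and mimics a knockout. Homozygotes look like PCR failures, and carriers pass as wild type, later producing controls with poor rhythms.

That concealment requires one chromosome to go unread. A carrier would show only one allele throughout the deleted stretch, whereas each of my founders shows two in every amplicon. Both copies are present, and both have normal coding sequence, so there is no such deletion to inherit.

I expect controls to run freely at a little under 24 hours. I'll pair the four founders and start injecting as planned.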